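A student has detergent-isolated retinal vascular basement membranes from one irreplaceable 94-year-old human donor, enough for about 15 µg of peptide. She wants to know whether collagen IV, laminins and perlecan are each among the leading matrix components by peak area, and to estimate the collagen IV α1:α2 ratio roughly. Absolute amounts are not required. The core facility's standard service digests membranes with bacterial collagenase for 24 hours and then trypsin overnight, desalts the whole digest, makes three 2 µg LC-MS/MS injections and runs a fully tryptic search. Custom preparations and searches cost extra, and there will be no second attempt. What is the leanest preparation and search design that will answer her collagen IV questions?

We should follow the two collagen IV chains through the standard service alongside the laminins and perlecan. All share one tube, but collagenase cuts only the collagen, reducing its triple helix to fragments that are mostly too short or have the wrong ends for a fully tryptic search. That looks like a reason to pay for something custom, until we ask what survives. Each chain ends in a globular NC1 domain of about 230 residues, which collagenase spares and which yields ordinary tryptic peptides. Because the whole digest is desalted, those stay in the sample.

Losing the helix will make summed peak area understate collagen IV against the much longer readable sequences of laminins and perlecan. But she only asks whether each is among the leaders, and a principal structural component should still qualify on its NC1 peptides. We just couldn't interpret their exact order.

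For the ratio, α1 and α2 each carry one NC1 domain, of nearly equal size and distinguishable sequence. Differences in ionisation should partly average out over several peptides, and the sulfilimine crosslinks remove only a few from each chain. What both share is a compact, disulfide-bonded fold that resists trypsin, and three injections would reproduce poor digestion perfectly. Reduction and alkylation deal with that and are normally included, although the description doesn't mention them.

Ninety-four years of glycation and crosslinking favour keeping the collagenase, since trypsin alone could leave much of the matrix undissolved. A semi-tryptic search would add variably hydroxylated helical fragments that contribute little to a rough ratio. Material is ample, with the injections using 6 of her 15 µg.

We should use the standard service and its fully tryptic search, confirming beforehand that it includes reduction and alkylation before trypsin. She should estimate α1:α2 from several chain-unique NC1 peptides per chain. I am fairly confident this will give a rough ratio and show whether all three components are among the leaders, without any custom work.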